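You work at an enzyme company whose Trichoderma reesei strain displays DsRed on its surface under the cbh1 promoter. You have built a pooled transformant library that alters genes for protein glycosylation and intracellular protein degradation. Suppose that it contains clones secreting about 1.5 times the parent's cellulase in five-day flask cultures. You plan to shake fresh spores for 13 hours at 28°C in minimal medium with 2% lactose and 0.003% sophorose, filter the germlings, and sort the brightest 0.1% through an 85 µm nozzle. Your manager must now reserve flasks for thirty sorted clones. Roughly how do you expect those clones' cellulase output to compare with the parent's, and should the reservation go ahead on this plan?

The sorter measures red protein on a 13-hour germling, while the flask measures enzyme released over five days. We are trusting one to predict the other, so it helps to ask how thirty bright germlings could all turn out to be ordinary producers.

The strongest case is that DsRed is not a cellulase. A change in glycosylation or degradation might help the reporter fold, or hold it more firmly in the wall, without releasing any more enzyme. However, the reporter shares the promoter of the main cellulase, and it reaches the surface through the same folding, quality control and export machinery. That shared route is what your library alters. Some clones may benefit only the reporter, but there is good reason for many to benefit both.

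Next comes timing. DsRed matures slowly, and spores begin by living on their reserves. What if the reporter is induced and matures well enough, but the shared export route is barely loaded? Better glycosylation or reduced degradation should help most when those steps limit output. A germling just starting to secrete may have capacity to spare, so an improved clone would look like its parent. The brightest cells would then mostly be the largest or earliest to germinate.

That explanation is a hypothesis, and it cannot fix the hour at which differences appear. Experimental evidence, so far limited, indicates that libraries like yours resemble the parent at 13 hours and separate after about three days on cellulose. Hyphae that old cannot be sorted, but their protoplasts can, and they keep usable DsRed despite losing the wall, which one would not have predicted.

Do not reserve flasks on this plan, since the thirty would probably perform like random library picks, mostly near the parent. Induce mycelium on 2% cellulose for 72 hours and sort protoplasts into medium with 1 M sorbitol. Confirm a bright tail beyond identically treated parent, and collect about ninety, because only around a third survive.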